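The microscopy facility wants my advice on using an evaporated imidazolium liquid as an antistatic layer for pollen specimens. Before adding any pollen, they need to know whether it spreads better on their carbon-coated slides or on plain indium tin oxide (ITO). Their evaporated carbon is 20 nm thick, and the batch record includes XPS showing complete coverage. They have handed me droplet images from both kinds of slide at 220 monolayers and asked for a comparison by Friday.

A droplet's shape reflects whatever lies beneath it when it is imaged, and an ionic liquid can change that by lifting thin carbon. The batch record therefore settles nothing about these images. I should expect openings by about 200 monolayers, and nearer 100 for a short-chain triflate. If the slides look alike, I might simply be comparing ITO with uncovered ITO.

So my first booking is the SEM, at 20,000–100,000×, to see whether the background shows oxide grains, curled-back carbon, or very small droplets among the large ones. Undosed slides of both types will give me reference textures. I will follow up questionable areas with AFM, looking for drops in height of about 20 nm and recording roughness as well.

Since the evidence behind those limits is mainly qualitative, I will request 25, 50, 100, 150, and 200 monolayers on separate coated and plain slides. My comparison will use a matched dose below the first damage, well clear of edges. If Friday arrives with only damaged slides, I will report apparent angles on an altered surface and leave the choice open.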